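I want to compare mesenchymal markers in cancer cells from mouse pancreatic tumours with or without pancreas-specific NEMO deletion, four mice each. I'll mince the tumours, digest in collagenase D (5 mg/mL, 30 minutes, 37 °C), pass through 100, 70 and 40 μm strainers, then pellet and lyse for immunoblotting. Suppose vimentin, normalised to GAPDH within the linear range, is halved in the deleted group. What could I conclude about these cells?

The first thing to work out is which cells reach your pellet. Dissociated cancer cells are roughly 12 to 20 μm across, rounded fibroblasts are similar, and leukocytes are about 7 to 15 μm, so all pass a 40 μm strainer. Nothing here selects for cancer cells. A 30-minute collagenase digest may even select against them, because it frees immune cells readily while leaving epithelial junctions largely intact, so clusters stay on the strainers.

Stroma and immune cells can make up half or more of these tumours, and both fibroblasts and macrophages are rich in vimentin. As a rough illustration, suppose they supply 40% of the lysate and contain ten times as much vimentin per unit of GAPDH as the cancer cells. They contribute 4 units against 0.6 from the cancer cells, or nearly 90% of the band. Reducing their share to 15% gives 1.5 plus 0.85 units, halving the signal with no change in any cancer cell. Conversely, removing all cancer-cell vimentin would lower the original band by only about 13%. Strongly mesenchymal tumours would shift this balance, but you cannot assume you have those.

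Such a change in composition is plausible, since epithelial NF-κB signalling influences inflammation and stromal recruitment. GAPDH normalisation and a linear signal cannot correct it, because every cell type contributes GAPDH.

You could conclude that the strained tumour suspension contains half as much vimentin relative to GAPDH, but not that the cancer cells are less mesenchymal. To test that, sort them before lysis, ideally using a lineage reporter, or co-stain sections for vimentin and that reporter. Without one, deplete CD45-, CD31- and PDGFRα-positive cells and check purity by the recombined Kras allele or your equivalent tumour genotype. Avoid relying on EpCAM selection alone, which can discard the mesenchymal cancer cells you want to measure.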